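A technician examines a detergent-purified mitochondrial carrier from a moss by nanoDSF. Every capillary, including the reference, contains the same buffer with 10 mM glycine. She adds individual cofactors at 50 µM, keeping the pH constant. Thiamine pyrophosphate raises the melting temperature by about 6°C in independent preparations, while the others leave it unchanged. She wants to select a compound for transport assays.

Question 1. When can glycine mislead such a screen?

Answer. When compared against glycine-free buffer, 10 mM glycine can nonspecifically add roughly 0.5–1°C. Such a hit needs testing on carriers with unrelated substrates.

Question 2. Does that explain this shift?

Answer. It does not. Sample and reference contain equal glycine, so its contribution is already in the baseline. Only the micromolar cofactor differs.

Question 3. How should she proceed?

Answer. She should subtract the reference as usual, read the shift as evidence of binding, and test thiamine pyrophosphate in liposomes to establish whether it is transported.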